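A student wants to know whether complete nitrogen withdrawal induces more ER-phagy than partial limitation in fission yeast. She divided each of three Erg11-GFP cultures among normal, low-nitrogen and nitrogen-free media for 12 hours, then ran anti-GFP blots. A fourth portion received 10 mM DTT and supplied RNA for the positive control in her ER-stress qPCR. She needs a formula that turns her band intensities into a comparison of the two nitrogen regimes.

The DTT portion supplied only RNA, so none of the cultures being ranked encountered it. This matters because DTT can inhibit vacuolar proteolysis, making a culture look poor at ER-phagy even when plenty of ER has been delivered. With that cause absent, the standard calculation applies, as the origin of the bands shows.

Suppose a lane contains an amount T of reporter, counting cut and uncut forms. A fraction d has reached the vacuole, and proteases have processed a fraction c of that material. GFP itself resists digestion fairly well, so the free band is approximately F = T × d × c. The intact band is U = T − F.

It follows that R = F / (F + U) ≈ d × c. The amount loaded cancels. When c is similar between samples, ordering them by R also orders them by d.

Had she been ranking DTT against starvation, a fall in c could have outweighed a rise in d. She would then have needed delivery imaging and counts of cargo-filled autophagosomes in a fusion mutant. Nitrogen-deprived cells keep actively digesting vacuolar contents, so she can proceed as follows.

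1. Choose an exposure in which neither band is saturated.
2. Measure F and U in every lane, removing local background.
3. Compute R = F / (F + U).
4. Within each replicate, subtract R in normal medium from R in each nitrogen regime.
5. Compare these increases across the three replicates, keeping samples from the same starting culture paired.
6. Confirm that the processing depends on autophagy with a strain such as atg5Δ, unless that is already established for her conditions.

The regime with the consistently higher increase has produced more ER turnover by 12 hours. Because free GFP accumulates, this describes the whole interval, and comparing rates would take additional time points.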